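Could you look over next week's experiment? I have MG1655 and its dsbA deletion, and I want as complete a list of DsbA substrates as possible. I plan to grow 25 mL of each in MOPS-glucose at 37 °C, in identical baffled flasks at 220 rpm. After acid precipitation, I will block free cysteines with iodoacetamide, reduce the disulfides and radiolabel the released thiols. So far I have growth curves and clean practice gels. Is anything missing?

Add an oxygen-limited pair. In shaken flasks, some substrates form disulfides without DsbA, so even identical aeration leaves their dependence understated.

Inoculate each strain thinly into 15 mL screw-cap tubes, fill them completely and seal them. Run your flasks alongside. Follow growth in spare tubes, and harvest at OD600 0.4, or sooner if growth levels off, quenching in ice-cold TCA immediately after opening. Compare the strains' label per unit protein within each condition. Mutant OmpA should lose much more label in the tubes. Proteins found only there may not need DsbA in air.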